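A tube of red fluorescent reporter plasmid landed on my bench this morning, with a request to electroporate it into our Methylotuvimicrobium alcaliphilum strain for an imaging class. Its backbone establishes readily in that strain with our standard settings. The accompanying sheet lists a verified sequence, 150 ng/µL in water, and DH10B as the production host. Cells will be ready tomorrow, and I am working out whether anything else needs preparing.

I can use this tube as supplied. I would remake it if the host were unknown or lacked Dcm methylation, as JM110 and BL21 do, because such DNA may give no colonies in this species. The sheet says DH10B, which is Dam⁺ Dcm⁺, so another passage through E. coli would gain me nothing.

Tomorrow I will use our normal pulse and recovery, with a no-DNA sample and a proven vector from the same host alongside. Then I will plate on selective medium and confirm a few colonies by PCR.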